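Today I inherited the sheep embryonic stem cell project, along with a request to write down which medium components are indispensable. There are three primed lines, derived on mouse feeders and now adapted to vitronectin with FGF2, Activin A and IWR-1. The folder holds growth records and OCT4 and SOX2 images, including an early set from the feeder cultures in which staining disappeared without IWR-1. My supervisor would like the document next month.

Those early images only tell me what the cells needed with fibroblasts around. Cattle are the warning here. Their embryonic stem cells depend on IWR-1 on feeders, yet can hold OCT4 and SOX2 without it for at least four passages on vitronectin with FGF2 and Activin A, provided nobody activates WNT. The feeders probably supply the signal being blocked. Findings differ between labs, and sheep may differ too, so I have to check directly.

I will divide each line among four media: no compound, 2.5 µM IWR-1, 3 µM of the WNT agonist CHIR99021, and the two together. Feeder cultures deprived of IWR-1 will be my positive control for marker loss. After four to five passages, I will compare growth and staining.

If CHIR99021 alone is the only vitronectin arm to fail, the cells still respond to WNT but encounter too little to need protection. If the untreated arm also fails, IWR-1 stays while I look for leftover feeders or endogenous WNT. Permanent removal must wait for karyotype, differentiation and long-term stability checks.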